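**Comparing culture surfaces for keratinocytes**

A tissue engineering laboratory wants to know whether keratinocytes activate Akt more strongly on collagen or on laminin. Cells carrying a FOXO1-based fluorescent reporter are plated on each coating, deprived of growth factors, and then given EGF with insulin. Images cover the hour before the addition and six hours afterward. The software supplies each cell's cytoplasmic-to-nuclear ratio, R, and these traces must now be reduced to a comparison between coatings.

Ranking the coatings by initial peak height could credit Akt with a difference caused by something else. Just after acute stimulation, other kinases probably contribute to the reporter's export from the nucleus. Because the stimulus itself triggers this contribution, it survives baseline correction.

The remedy is to score a later period. In starved MCF10A cells given EGF and insulin, specificity takes about an hour to develop. That boundary rests on one reporter design and culture system, so establish it afresh for keratinocytes.

1. On each coating, image unstimulated wells alongside stimulated wells pretreated with vehicle, MK2206 or ipatasertib. Titrate each Akt inhibitor to its lowest fully effective dose.
2. Using population median changes from baseline, calculate the inhibitor-resistant fraction, f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). Expect inhibited cells to rise briefly and then settle low while vehicle cells remain elevated. The brief rise alone does not indicate drug failure.
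3. Open the scoring window once f stays near zero for both drugs on both coatings. If these controls are unavailable, omit at least the first hour, and preferably 90 minutes.
4. Find each cell's median R in a shared window, such as 90-360 minutes. Subtract its median over the 30-60 minutes preceding stimulation.
5. For a dividing cell, use only frames up to about 75 minutes before the sharp mitotic fall in R, which reflects a change of shape.

Before comparing coatings, confirm that inhibited cells score near or below unstimulated cells and that adding inhibitor during the plateau lowers R. Look separately for saturation, since a strong stimulus can compress differences for 4-8 hours. If traces crowd against a ceiling, reduce the growth factor dose or extend the recording.

Any question about the first hour requires an independent measurement, such as Akt or PRAS40 phosphorylation.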